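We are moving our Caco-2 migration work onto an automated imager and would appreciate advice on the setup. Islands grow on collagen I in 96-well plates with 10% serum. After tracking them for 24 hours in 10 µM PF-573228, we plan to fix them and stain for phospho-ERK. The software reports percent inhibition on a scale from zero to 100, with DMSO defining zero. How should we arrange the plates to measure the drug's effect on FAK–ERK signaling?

Change the scoring first, because a scale that stops at zero inhibition would record an ERK increase as no effect. In cultures like yours, FAK phosphorylation and motility can go down while phospho-ERK goes well above DMSO, both an hour after dosing and at the end of the day. Switching from blots to imaging leaves that biology in place.

Export the background-subtracted intensities and calculate phospho/total for treated wells over phospho/total for DMSO wells. Keep values above one, and run two-sided comparisons on independent experiments.

Seed sister plates, fixing one at 1 hour and the other at 24 hours. Each needs its own DMSO wells and stains for phospho-ERK, total ERK, FAK-pY397 and total FAK. Base the quality check for drug activity on pY397.

Run a pilot to learn both the variability and the direction in your hands. Published responses disagree, and some cell types lose phospho-ERK or show no shift. Use spare columns for a dilution series and a chemically unrelated FAK inhibitor. A rise that persists across them is more likely to be on target.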